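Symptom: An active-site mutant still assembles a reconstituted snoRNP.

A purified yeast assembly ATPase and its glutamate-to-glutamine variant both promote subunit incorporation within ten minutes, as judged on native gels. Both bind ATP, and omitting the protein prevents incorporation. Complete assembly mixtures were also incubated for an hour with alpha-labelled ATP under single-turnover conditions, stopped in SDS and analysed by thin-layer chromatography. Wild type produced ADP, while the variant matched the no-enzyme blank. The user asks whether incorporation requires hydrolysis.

The usual reading is that rescue by an inactive mutant makes hydrolysis dispensable, and it fails when inactivity was judged only by phosphate release or autophosphorylation. Those assays can overlook an enzyme that cuts one ATP and keeps the products. Here, the complete reaction was denatured and its total ADP counted, over a period longer than assembly takes. Retained product would have appeared, so the usual reading stands.

Action: Treat the result as real and quantify it normally.

1. Calculate assembled/(assembled + unassembled) for each gel lane.

2. Subtract the value for the reaction lacking the ATPase.

3. Compare variant and wild type at equal protein concentrations across independent preparations. Include early time points, since a shared plateau can hide a slower rate.

4. Report that hydrolysis by this ATPase is not required for incorporation under these conditions, and show the chromatography beside the gels.

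No further search for bound products is needed. Avoid describing the step as ATP-independent, because the variant still binds nucleotide.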